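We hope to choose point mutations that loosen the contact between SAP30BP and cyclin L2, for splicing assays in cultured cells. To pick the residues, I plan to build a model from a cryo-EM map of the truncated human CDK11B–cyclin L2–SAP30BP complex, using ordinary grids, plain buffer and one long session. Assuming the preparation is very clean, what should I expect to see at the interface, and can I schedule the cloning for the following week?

You may see smeared density that misleads your choice of residues, because even pure samples of this complex can adopt very few orientations on ordinary grids. Freeze one batch with and without 200 µM of its published 21-residue "cryo-peptide", then compare 3D angular coverage from about 500 movies per grid at equal particle numbers. The peptide preparation can reach better than 2.5 Å, given upwards of ten thousand movies and extra classification, though the peptide's own role is uncertain. Collect only where coverage is adequate, and delay cloning until the interface side chains are clear.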